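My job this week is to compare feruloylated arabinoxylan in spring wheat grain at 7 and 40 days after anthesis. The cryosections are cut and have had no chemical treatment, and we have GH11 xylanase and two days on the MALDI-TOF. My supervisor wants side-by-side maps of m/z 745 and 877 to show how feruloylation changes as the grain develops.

Ordinarily I would use just xylanase, but at day 7 that would mostly map acetylation. Young arabinoxylan yields so much acetylated material at 743 and 875 that its M+2 isotopes cover the weak ferulate peaks, which could even reverse my trend. I will therefore digest both ages with xylanase plus a ferulate-sparing acetylxylan esterase, such as a CE6 checked on a standard. I will add more esterase until the young sections show no 42 Da ladders. Once 743 and 875 are gone, I can map the surviving 745 and 877 as ferulate.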